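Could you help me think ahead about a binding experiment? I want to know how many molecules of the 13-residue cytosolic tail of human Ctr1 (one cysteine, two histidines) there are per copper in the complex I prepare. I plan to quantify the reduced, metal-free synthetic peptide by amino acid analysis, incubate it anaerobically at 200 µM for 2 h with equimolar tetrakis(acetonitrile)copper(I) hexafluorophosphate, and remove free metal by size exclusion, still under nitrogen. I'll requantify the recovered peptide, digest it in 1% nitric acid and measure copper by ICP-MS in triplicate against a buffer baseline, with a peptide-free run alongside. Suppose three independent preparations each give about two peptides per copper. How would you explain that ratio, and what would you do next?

Let's start with the copper budget. We supply 200 µM each of peptide and copper, so two peptides per copper means about 100 µM bound and 100 µM removed. Could one equivalent have underloaded a 1:1 site? Copper hasn't run out, so half occupancy would require an apparent dissociation constant near 100 µM. Cysteine and histidine sites generally bind Cu(I) many orders of magnitude more tightly, even against acetonitrile. Binding should take seconds or less, against our two hours. So weak a complex would also shed nearly all its copper during minutes on a column, rather than repeatedly keeping half.

Could we lose a reactant instead? Disulfide formation would disable the peptide while amino acid analysis still counted it. Oxidising half requires roughly 25 to 50 µM oxygen, against about 250 µM in air-saturated buffer, so it would take a substantial, repeated failure of our anaerobic handling. Aqueous Cu(I) can also disproportionate, but rapid thiolate capture and any acetonitrile from the stock work against that.

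Then we have the separation. The peptide is only about 1.5 kDa, so we need a resin that resolves it from salts. Our peptide-free run checks copper carryover, and requantifying the peptide corrects for its recovery. Even after tenfold dilution we have roughly 600 µg/L copper, far above the ICP-MS detection limit.

We should therefore read the ratio as real, most likely one Cu(I) shared between two peptides. Each tail offers just one thiolate, so two cysteines, perhaps assisted by histidine, make a sensible site. The ratio alone cannot distinguish that from a four-peptide, two-copper assembly. Next we would use native mass spectrometry to identify the species, and titrate anaerobically from zero to two copper equivalents, looking for a break near 0.5 in the thiolate charge-transfer absorbance. Cysteine and histidine substitutions would then identify the ligands.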